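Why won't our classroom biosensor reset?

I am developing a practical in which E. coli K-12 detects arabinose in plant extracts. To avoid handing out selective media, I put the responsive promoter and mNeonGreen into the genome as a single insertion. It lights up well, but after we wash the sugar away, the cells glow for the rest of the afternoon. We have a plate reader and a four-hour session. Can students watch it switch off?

They probably can, if the cells destroy the protein they have already made. Fuse the ASV variant of the ssrA degradation tag to the end of mNeonGreen. Parts catalogs describe ASV as slow, which makes AAV or LVA look better for a short class. Those descriptions mostly reflect GFP made from plasmids. With your single insertion, either faster tag could leave students with nothing to see. Tagging also hits mNeonGreen unusually hard, so ASV should already halve the signal in an hour or so, at the cost of somewhat under half your brightness.

This does not work equally well in every lab, so rehearse it. Run the new sensor beside your original and plain K-12. Provided they are sensitive, add chloramphenicol plus spectinomycin to induced cultures and read every ten minutes for three hours. Remove background, correct for optical density, and see when tagged divided by untagged has fallen by half. Then try the real washout at the growth stage your class will use. If only the new sensor fails to glow, degradation is probably outrunning production, and you should increase expression.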